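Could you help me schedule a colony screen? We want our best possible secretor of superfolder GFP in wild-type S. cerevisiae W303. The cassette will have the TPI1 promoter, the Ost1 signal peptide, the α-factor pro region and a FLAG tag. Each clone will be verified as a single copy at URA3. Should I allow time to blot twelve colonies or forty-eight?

Copy-number variation is the usual reason to screen widely, but your verified single copies remove it.

I would look instead at what all the clones share, a helper element separated from the partner whose weakness it corrects. Moved beside a partner without that weakness, such an element can become a burden, and no amount of replication reveals a burden common to every sample.

Your helper is the pro region. For this GFP, it mostly rescues posttranslational ER entry behind the α-factor signal, and cotranslational Ost1 needs no rescue. It also hastens ER exit without adding yield, probably because bulk flow suffices. Although the hybrid does well in Pichia, in wild-type S. cerevisiae it can lose more to the vacuole through Vps10. Your best of forty-eight could therefore trail an ordinary clone with a simpler leader.

Fuse GFP directly to Ost1, keeping signal peptidase cleavage and dropping the pro region, Kex2 site and spacer. Results are mixed across labs and proteins, so schedule three clones each of that fusion, the hybrid and the complete α-factor leader. Blot medium and cells, and choose on both band strength and product size.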